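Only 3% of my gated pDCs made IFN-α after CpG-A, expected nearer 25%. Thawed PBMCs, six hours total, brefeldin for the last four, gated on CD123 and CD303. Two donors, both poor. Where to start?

Start with the brefeldin timing. CpG-A induces IFN-α relatively slowly and relies partly on secreted interferon feeding back on the cells. Brefeldin at two hours can cut off that loop and interfere with TLR9 trafficking. Try six hours of stimulation before adding it for another three or four, at about 5 µg/mL.

The other causes worth considering are these:

- Thawed pDCs often respond poorly, so 25% may be optimistic if that figure came from fresh blood. Check viability within the pDC gate and rest the cells for only one or two hours, since pDCs die overnight. IL-3 at 10 ng/mL helps survival.
- The stimulation may be weak. Use a fresh aliquot of CpG-A at around 1 to 3 µM, with a million PBMCs in 200 µL in a round-bottom well, because the response depends on cell density.
- The staining or gate may be missing responders. CD303 falls with activation, so include dim cells that are CD123-high, HLA-DR-positive and lineage-negative. Check that your antibody recognizes several IFN-α subtypes, and keep saponin present during intracellular staining if that is your permeabilizer.

One plate should separate these. Compare CpG-A with brefeldin added at two, four and six hours, harvesting each four hours later. Include an unstimulated well and an R848 control at about 1 µg/mL for five hours, with brefeldin after the first hour or two. Also leave one CpG-A well overnight without brefeldin for an IFN-α ELISA. Aim for at least 1,000 pDCs per condition, and include fresh PBMCs if you can.

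If later brefeldin rescues the response, keep that schedule. If R848 works but CpG-A fails in both readouts, replace the oligo. A strong ELISA with poor staining throughout points to detection, while a response only in fresh cells implicates freezing or thawing. If you are tied to frozen samples, the supernatant readout is a reasonable fallback, or R848 if you don't specifically need TLR9.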